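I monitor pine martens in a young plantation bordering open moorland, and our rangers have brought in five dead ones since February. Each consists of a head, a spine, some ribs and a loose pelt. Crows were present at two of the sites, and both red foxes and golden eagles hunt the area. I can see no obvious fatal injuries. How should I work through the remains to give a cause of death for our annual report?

Remains like these arise when a predator or scavengers strip a body, sometimes within hours, removing the bruised flesh that would identify a killer. Searching only for wounds therefore tends to miss eagle kills. However, an animal that bites its attacker may keep feathers between its jaws.

Before skinning each marten, record whether its mouth is closed, then open it and inspect the teeth, cheeks, tongue and throat. Photograph any feathers, collect them with clean forceps, and keep them dry, away from those found on the ground. Get them identified, since martens eat birds and crows shed feathers.

Then sample wound margins for DNA and peel back the skin over the upper neck and shoulders, however sound the skull looks. Do not blame a fox for severed ribs alone, because eagles cut them while feeding.

Report eagle predation for talon wounds with hemorrhage, probable eagle predation for eagle feathers in the mouth without evidence of another killer, and undetermined for feeding signs only. An empty mouth rules nothing out. This approach comes from limited Arctic fox evidence and is tentative for martens, so compare it with tracks or camera images and list probable cases separately.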